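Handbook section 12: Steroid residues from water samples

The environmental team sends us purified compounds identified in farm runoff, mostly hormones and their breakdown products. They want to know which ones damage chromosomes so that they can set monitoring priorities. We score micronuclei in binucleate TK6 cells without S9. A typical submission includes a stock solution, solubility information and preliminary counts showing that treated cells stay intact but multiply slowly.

Do not report a residue of this kind as negative without a 48-hour exposure. Omit it only if shorter treatment is already clearly positive.

1. Prepare cultures at 100,000 cells/mL one day early, so that they are growing when dosed.

2. Treat three sets concurrently for 4, 23 and 48 hours, with controls for every duration. The first catches responses to brief, high concentrations. The last is there because oestradiol can escape detection after a single day, even with cytotoxicity and recovery. Slowed cells may need the second day to enter mitosis while exposed.

3. Wash each set and incubate for 23 hours with cytochalasin B (4.5 µg/mL), collecting at hours 27, 46 and 71. This marks cells that have divided. Never count these hours as exposure, because the residue is no longer there.

4. Dilute before any culture reaches one million cells/mL, and note the factor. Overgrown controls distort toxicity estimates.

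5. Count companion cultures lacking cytochalasin B, since it prevents cells from separating. Calculate doublings as log2(final count × dilution factor/initial count), then express treated doublings as a percentage of control doublings.

6. Choose a top concentration near 50% separately for each set. Longer contact can lower the usable range more than tenfold.

7. Call a positive when micronuclei rise significantly, with concentration and beyond historical control limits, at acceptable toxicity. Aim for three independent experiments, because weak effects are easily confused with noise. One positive duration suffices and must be named. A negative requires all three sets to be valid and negative, and carries the words "without metabolic activation".

8. For negatives, examine p21 or cell cycle distribution in samples taken at washout. Heavy arrest calls the schedule into question but is not evidence of chromosome damage.

Support for this practice is sparse, and its use beyond oestradiol is precautionary. Justify exceeding 1.5–2 cell cycles in anything sent to a regulator.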